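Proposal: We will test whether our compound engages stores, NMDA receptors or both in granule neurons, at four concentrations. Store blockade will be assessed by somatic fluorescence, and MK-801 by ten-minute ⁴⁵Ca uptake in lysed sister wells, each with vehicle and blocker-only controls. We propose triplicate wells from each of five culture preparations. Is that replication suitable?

Review: Two blockers feed one conclusion, and replication cannot help if one flaw misleads both. Inhibiting and deleting a herpesvirus polymerase, for instance, can both wrongly tie a host response to genome copying, possibly because each lowers viral RNA. The corresponding danger in neurons arises when both blockers are read in somata, which can appear wholly store-dependent while NMDA receptor influx proceeds, probably in neurites.

Here, however, MK-801 is judged by calcium entry across the entire well, neurites included. There is no shared blind spot, so ordinary replication is appropriate. Average the triplicates, treat the five preparations as the independent units, and report each block with its confidence interval. Proceed as written.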